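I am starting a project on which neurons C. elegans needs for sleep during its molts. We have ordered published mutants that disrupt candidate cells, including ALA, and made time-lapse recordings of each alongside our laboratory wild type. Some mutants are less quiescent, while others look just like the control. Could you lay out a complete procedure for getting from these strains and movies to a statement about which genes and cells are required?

Begin with the strains, because a hidden suppressor can make a required gene look dispensable at any sample size. The stock-center ceh-17(np1) strain used to disrupt ALA also carries fln-2(ot611), and its reduced lethargus quiescence becomes apparent only after outcrossing. A ceh-14(ch3) stock has the same allele, although you should not assume masking there.

1. Check fln-2 by allele-specific PCR or sequencing in every strain, including controls and crossing males.
2. Backcross each mutant to verified wild type. Confirm that the target mutation remains and ot611 is absent.
3. Record wild type, original stock and outcrossed mutant under identical conditions, taking a frame every two seconds.
4. Subtract consecutive frames, and score change below 1% of body size as quiescence. Check this threshold with paralyzed worms and awake larvae, since confinement can itself induce sleep.
5. Label quiescent runs longer than six seconds as sleep bouts and everything else as motion bouts.
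6. Divide quiescent frames by all frames in ten-minute windows. Report lethargus length, bout durations and transition counts too, and inspect activity outside lethargus for locomotor defects.
7. Plot sleep bout duration against preceding motion bout duration. Test the interaction of genotype with preceding duration in a mixed model that groups bouts by animal. Longer activity normally brings longer sleep. Both stock and outcrossed ceh-17 mutants are impaired in this respect, so the test can catch what totals miss.
8. Support attribution to a gene with rescue or an independent allele. Use cell-specific manipulation to implicate a neuron, since ceh-17, for example, is expressed in SIA as well as ALA.

A deficit seen only after outcrossing indicates a background modifier. Even in the ceh-17 stock, fln-2 remains a candidate until ot611 is put back alone. For unchecked strains, say only that total quiescence was similar. A negative result in a verified, matched background is informative.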